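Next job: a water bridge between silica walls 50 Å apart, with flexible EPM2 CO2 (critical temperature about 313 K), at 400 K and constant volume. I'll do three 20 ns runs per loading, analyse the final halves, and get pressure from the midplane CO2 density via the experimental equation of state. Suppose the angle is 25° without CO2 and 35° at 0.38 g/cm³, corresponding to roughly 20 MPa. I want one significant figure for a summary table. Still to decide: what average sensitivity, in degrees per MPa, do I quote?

The angle rises by 35° − 25° = 10°. Without CO2 there is only water vapour, at a few tenths of an MPa at 400 K, so the starting pressure is effectively zero on this scale. The pressure interval is about 20 MPa, giving 10/20 = 0.5° per MPa.

The conversion deserves a quick check, because I am applying the equation of state of real CO2 to a model whose critical temperature is about 9 K too high, 313 K against 304 K. Near the critical point, that mismatch could seriously distort the relation between density and pressure. At 400 K, however, both fluids are well above it, with reduced temperatures of about 1.28 for the model and 1.32 for real CO2.

By a rough corresponding-states argument, the model behaves like real CO2 about 11 K cooler. At this density, pressure changes by a little over 0.1 MPa per kelvin, so the model's own pressure might be lower by roughly 1 to 1.5 MPa. Using 18.5 to 19 MPa would give 0.53 to 0.54° per MPa. Any pressure between about 18.2 and 22.2 MPa rounds to the same single figure, so a shift of that size leaves the entry unchanged.

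The midplane is the right place to take the density, using the CO2 region away from the bridge. It lies 25 Å from each wall, beyond the main adsorbed layers. Constant volume is also fine, since the pressure comes from the equilibrated density and not from the number of molecules loaded.

I will label the value as an average over roughly 0 to 20 MPa at 400 K, with pressure taken from the experimental equation of state, since two endpoints do not establish a constant slope. The table entry is **+0.5° per MPa**.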